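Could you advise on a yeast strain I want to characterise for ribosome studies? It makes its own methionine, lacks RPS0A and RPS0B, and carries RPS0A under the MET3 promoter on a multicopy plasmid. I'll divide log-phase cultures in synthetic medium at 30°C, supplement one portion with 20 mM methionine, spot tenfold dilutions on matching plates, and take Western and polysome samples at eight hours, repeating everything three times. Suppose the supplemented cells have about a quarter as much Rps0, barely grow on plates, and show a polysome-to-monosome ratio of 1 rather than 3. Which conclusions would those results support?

Each readout responds to something different. The Western measures the remaining Rps0 pool, the spots integrate days of growth, and the polysome-to-monosome ratio reflects ribosome loading on mRNA. Since existing ribosomes are stable, repression lowers Rps0 mainly by dilution, and a quarter remaining is consistent with roughly two or more doublings in eight hours. Had repression failed, Rps0 would stay near its starting level and growth should be close to normal.

Methionine itself could contribute, since 20 mM is well above what MET3 repression requires and alters sulfur metabolism. To explain these results, however, it would have to nearly abolish colony formation and cut the polysome ratio threefold. Laboratory yeast generally tolerates this concentration with at most modest slowing, and this strain does not depend on the supplement, so the unsupplemented cells are not starved. Loss of an essential ribosomal protein is a much better explanation. The same strain carrying RPS0A under its own promoter, grown with methionine, would measure any small contribution.

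The more relevant limit concerns mechanism. Rps0 is needed for 40S maturation, so its depletion reduces the supply of functional small subunits. That alone lowers initiation and could account for the entire polysome change, with less free 40S and excess free 60S expected in the traces. The profile therefore cannot establish a separate role for Rps0 in recruiting initiation factors.

The results would support the conclusion that the strain is a working conditional depletion system, that methionine lowers Rps0 by about 75% within eight hours, and that Rps0 is needed for normal growth and bulk translation, with a profile consistent with reduced initiation. They would not show that a quarter of normal Rps0 is too little for growth, because depletion continues on the plates. Slight residual growth would fit leaky expression from the multicopy plasmid.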